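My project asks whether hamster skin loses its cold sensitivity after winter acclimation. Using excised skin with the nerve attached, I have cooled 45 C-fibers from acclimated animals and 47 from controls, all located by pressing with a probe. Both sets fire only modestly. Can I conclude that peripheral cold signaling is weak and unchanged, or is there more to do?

First search both groups using cold itself. With 45 units, a class making up nearly 7% of fibers (3/n) could go unseen, even if touch-sensitive, and it might carry the strongest signal and the seasonal difference. Hold the skin at 33–35°C so that warm-threshold fibers remain detectable, and sweep ice just above the corium without contact. Isolate briskly firing units, rewarm them and apply controlled cooling. Screen comparable numbers of filaments, aiming for at least 100 per group, and log negatives. Because ice selects vigorous fibers, calculate responder percentages from your probed sample alone.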